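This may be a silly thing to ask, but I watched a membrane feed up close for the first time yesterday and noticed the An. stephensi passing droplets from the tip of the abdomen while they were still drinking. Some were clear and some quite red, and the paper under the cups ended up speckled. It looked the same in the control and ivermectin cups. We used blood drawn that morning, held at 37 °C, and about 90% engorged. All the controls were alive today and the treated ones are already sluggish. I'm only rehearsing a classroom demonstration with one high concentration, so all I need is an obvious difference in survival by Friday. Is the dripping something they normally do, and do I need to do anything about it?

Yes, it's completely normal, and you don't need to do anything about it. It's called prediuresis: while feeding, the female passes excess fluid so that she can concentrate the red cells and pack in more protein. An. stephensi does it conspicuously, and some red cells pass through too, which is why the drops range from clear to red. Evaporation from the droplet also helps cool her during a warm meal.

With 90% engorged, live controls and sluggish treated mosquitoes, you're on course for an obvious difference by Friday. Keep both groups at about 27 °C and 70 to 80% humidity, refresh their 10% sugar pads daily, and count the dead at the same time each day. Remove any unfed females if you can still distinguish them, since they got no drug and will show up as survivors. Ivermectin can leave mosquitoes paralysed but alive, so use one scoring rule throughout, such as no movement after a gentle touch.

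Keep disposable paper under the cups and discard it with your other blood-contaminated waste. For the class itself, try a close-up phone video of the droplets, as the students will probably ask the same question.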